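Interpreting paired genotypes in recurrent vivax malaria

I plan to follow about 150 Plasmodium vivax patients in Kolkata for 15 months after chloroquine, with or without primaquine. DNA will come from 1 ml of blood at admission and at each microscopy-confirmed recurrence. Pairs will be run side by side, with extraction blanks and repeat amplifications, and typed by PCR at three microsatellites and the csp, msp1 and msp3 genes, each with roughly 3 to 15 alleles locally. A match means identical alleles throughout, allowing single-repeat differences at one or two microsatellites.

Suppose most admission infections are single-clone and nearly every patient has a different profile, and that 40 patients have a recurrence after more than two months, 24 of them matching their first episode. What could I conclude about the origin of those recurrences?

A recurrence can be a surviving blood infection, a relapse from liver hypnozoites or a new infection. Chloroquine failures usually appear within four to six weeks, as drug levels fall, so surviving blood stages are an unlikely source after two months, provided the first infection cleared normally.

Could a new infection match by chance with only six markers? That would require a few profiles to dominate locally, yet nearly all of your patients carry different ones. Even if allowing single-repeat differences raised the chance of an unrelated match to a generous 1 to 2%, you would expect roughly one or fewer among 40 recurrences, against the 24 observed. You can obtain the actual rate by applying your matching rule to admission samples from different patients.

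A mismatch tells you less. Hypnozoites from earlier bites, or a different clone from the same bite, can cause relapses that look just like new infections.

You could therefore conclude that the 24 matching recurrences are almost all relapses of the strain that caused the admission episode. The other 16 could be either relapses of different strains or reinfections, and these genotypes cannot separate the two. Relapse thus accounts for at least about 60% of the late recurrences in your cohort, and possibly considerably more.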